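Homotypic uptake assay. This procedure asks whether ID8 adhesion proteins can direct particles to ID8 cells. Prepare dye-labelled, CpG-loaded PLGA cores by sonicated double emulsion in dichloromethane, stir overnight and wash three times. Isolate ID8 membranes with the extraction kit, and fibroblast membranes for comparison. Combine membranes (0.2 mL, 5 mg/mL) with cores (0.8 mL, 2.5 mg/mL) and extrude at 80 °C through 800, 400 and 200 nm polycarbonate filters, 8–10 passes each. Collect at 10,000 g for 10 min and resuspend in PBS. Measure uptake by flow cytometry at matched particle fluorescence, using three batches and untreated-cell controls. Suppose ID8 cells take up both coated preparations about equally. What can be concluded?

Equal uptake argues against homotypic targeting only if the ID8 particles still carry working adhesion proteins, so each step needs checking for its effect on them. Dichloromethane and sonication would be damaging, but they are used before the membranes are added, and overnight stirring and washing should remove most of the solvent.

Extrusion is different. Some 24–30 passes at 80 °C keep the membranes hot for many minutes. Such heating suits synthetic lipids with high transition temperatures, but most mammalian proteins unfold at roughly 45–70 °C. Cadherins and integrins need folded extracellular domains to bind, and in a crowded membrane their unfolding is likely to be largely irreversible. The lipids can still wrap the cores, so size, surface charge, electron micrographs and even Western blots could look satisfactory while both coats have lost specific recognition. This effect is probably large enough to erase the whole difference being sought.

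The same heat takes PLGA well above its glass transition, roughly 40–50 °C, allowing deformation and leakage of dye and CpG. Dye that moves into the coat could transfer to cells and make the preparations look more alike. Its contribution depends on the dye and is probably secondary to protein damage. Matched fluorescence, untreated cells and three identically heated batches would reveal neither problem.

The result therefore shows only that these heat-treated preparations label ID8 cells similarly, most likely through nonspecific uptake. It cannot establish whether native ID8 adhesion proteins direct particles to ID8 cells. The coating should be repeated at room temperature, or no higher than 37 °C, with an 80 °C preparation and bare cores for comparison. Native protein should be confirmed by ligand binding or a conformation-sensitive antibody, and particle-free supernatant checked for dye transfer. Equal uptake under those conditions would be meaningful evidence against targeting.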